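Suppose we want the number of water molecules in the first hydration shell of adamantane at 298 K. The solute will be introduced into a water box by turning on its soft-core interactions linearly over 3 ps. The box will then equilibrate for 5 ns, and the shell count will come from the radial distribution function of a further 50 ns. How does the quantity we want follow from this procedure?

Start with the insertion. Driving a coupling parameter from 0 to 1 in finite time takes mean work ⟨W⟩ = ΔG + W_diss. When free energies are estimated from that work, greater dissipation makes the estimate harder to converge. This is why hydration switches of a few picoseconds call for enveloping distribution sampling with negative smoothness, which almost always dissipates less than linear coupling, especially for bulky solutes.

Here, however, 5 ns of equilibration separate insertion from measurement, and W enters no calculation. The thermostat removes the excess heat, and water rearranges around a rigid solute within tens of picoseconds. Production configurations x therefore follow

p(x) ∝ exp[−U_B(x)/kT],

where U_B is the fully coupled potential. This distribution contains no trace of the insertion path. Neither does the solute–oxygen distribution g(r), which is an average over it, nor the shell count

N = 4πρ ∫₀ᴿ g(r)r² dr,

with ρ the bulk number density of water and R the minimum after the first peak.

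Keep the linear insertion, equilibrate as planned, and integrate g(r) out to R.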